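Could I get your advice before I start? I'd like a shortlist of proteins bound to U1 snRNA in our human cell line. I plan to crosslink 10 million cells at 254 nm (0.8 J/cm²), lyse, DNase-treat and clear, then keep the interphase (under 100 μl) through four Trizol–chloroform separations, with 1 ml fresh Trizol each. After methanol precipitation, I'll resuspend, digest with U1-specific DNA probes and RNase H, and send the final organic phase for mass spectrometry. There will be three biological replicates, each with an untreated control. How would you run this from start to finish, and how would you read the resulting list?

UV joins proteins covalently to the RNA they touch, and these hybrids collect at the interphase while free RNA and free protein partition away. Could four rounds strip out your complexes too? Trizol doesn't break the crosslinks and it suppresses RNases, so the loss is mostly in handling. Even at a rough 10% per round you would keep about two thirds, and U1 is abundant, at roughly a million copies per cell. I'd keep all four.

Crosslink on ice, process as planned, and resuspend the methanol pellet thoroughly. Split each replicate into digested and untreated halves, anneal probes tiling U1, and digest with RNase H. Check a small aliquot by RT-qPCR for loss of U1 and survival of an unrelated RNA such as U2. Then separate once more and precipitate the organic phase for mass spectrometry.

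Rank proteins by enrichment over their paired controls, using a moderated test with false discovery correction. Expect U1-70K, U1A and some Sm proteins, with U1C less certain. Those consistently enriched alongside them are your shortlist of direct binders.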